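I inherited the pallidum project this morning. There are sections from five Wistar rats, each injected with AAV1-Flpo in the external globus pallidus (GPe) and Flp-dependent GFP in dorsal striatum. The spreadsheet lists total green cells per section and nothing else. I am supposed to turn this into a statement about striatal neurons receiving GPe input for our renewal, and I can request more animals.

Calling every green cell a recipient would ignore AAV1's retrograde travel. Dismissing them because the striatum-to-GPe projection is huge would be hasty too, since this design appears to label mostly recipients. Labs disagree on how well that holds, so I need my own check.

What I need most is a place where the two routes predict different things. GPe boutons favor matrix over striosomes about fivefold, while neurons projecting to GPe are evenly distributed.

First I'll compare the surgery records with the working recipe. That means 7 × 10^12 vg/mL AAV1-Flpo at 1.3 mm posterior to bregma, 2.9 mm lateral and 5.4 mm below the cortical surface. The reporter follows a week later at 1.5 mm anterior, 3.8 mm lateral and 3.6 mm deep, with over two weeks to express.

Next I need both reference patterns. Extra rats will get 5% FluoroGold at the same GPe site, at least four days before perfusion. Separately, I'll label GPe axons and make sure their boutons carry VGAT rather than VGluT1 or VGluT2. Stray motor cortical or thalamic axons would favor matrix too.

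Then I'll stain for mu-opioid receptor, match each striosome to an equal patch of neighboring matrix inside the reporter's spread, and recount somata. Each rat gets one value, matrix/(matrix + striosome). FluoroGold should land around half. If GFP does too, I'll suspect retrograde labeling, whereas a strong matrix bias would support transsynaptic spread.

Pessimistically calling every green striosomal cell retrograde gives a rough ceiling of (1 − GFP fraction)/(1 − FluoroGold fraction). That presumes retrograde virus and tracer sample alike, and that the reporter performs equally across compartments. I'll therefore check that a constitutive reporter in the same capsid reaches striosomes.

Even then, the renewal can only say "putative GPe recipients." Cell-by-cell proof needs optogenetic recording, and I'd use cesium chloride internally because potassium chloride misses many of these probably distal inputs.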